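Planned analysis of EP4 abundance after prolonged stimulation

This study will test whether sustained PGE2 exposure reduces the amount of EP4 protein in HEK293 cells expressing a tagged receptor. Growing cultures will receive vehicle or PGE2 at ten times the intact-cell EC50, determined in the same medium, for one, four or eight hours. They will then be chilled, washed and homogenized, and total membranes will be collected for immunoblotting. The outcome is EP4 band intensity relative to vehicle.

The design combines a prostanoid receptor, an intact-cell EC50 and a membrane preparation, so the order of operations matters. When agonist is applied to HEK293-derived cells that are already permeabilized or fragmented, potency at EP4 can be some 5- to 25-fold lower. Agreement between laboratories on this is incomplete, and such designs should test the intended dose against a saturating one in both intact and disrupted material.

Here, PGE2 acts only on whole cells. Stimulation is over before homogenization, and the membranes serve only as a source of protein for the blot. The intact-cell EC50 is therefore the right basis for dosing, and the analysis will follow the usual steps.

1. We will run four independent experiments from separate passages. Each time point will have its own vehicle control, because receptor expression may drift as cultures grow.

2. All samples from an experiment will be processed together, cold and with protease inhibitors. Equal amounts of membrane protein will be loaded on one gel.

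3. A dilution series will establish the linear range of detection, and cells lacking the tagged receptor will identify nonspecific bands. Saturated images will be reacquired.

4. EP4 signal will be measured over a molecular weight window fixed in advance, corrected for local background and divided by the lane's total protein stain.

5. Log-transformed values will be modeled with treatment, time and their interaction, with experiment as a block. We will report the ratio of PGE2 to vehicle at each time, with confidence intervals adjusted for the three comparisons.

6. Lanes will be excluded only for visible loading or transfer faults, judged without knowledge of treatment.

A ratio reliably below one will be read as less EP4 in the total membrane pool, which includes both surface and internal membranes. We will proceed at the planned PGE2 concentration, with no dose-finding in membranes.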